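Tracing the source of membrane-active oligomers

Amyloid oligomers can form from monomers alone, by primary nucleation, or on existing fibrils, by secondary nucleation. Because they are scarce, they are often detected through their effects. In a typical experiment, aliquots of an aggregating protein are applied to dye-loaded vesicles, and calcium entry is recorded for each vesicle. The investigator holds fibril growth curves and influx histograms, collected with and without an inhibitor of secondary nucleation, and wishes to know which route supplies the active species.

Labelling whatever disappears as secondary can reverse the true assignments. An inhibitor may neutralise a primary product completely while only partly reducing the secondary one. Suspect this whenever activity falls further than the change in kinetics predicts, and proceed as follows.

1. Resolve the populations by fitting H(n,t) = a(t)A(n) + b(t)B(n). Here H is the histogram of ions per event n, A and B are normalised references from times when each population dominates, and a and b are event counts.
2. Plot both counts against time alongside fibril mass, at several monomer concentrations. Substantial accumulation before fibril growth points to primary formation.
3. Remove most of the lag with about 2% seeds. This favours secondary products.
4. Substitute a chemically unrelated secondary-nucleation inhibitor, matching samples by each reaction's half-time. Primary products should remain.
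5. Expose preformed aggregates to the original inhibitor to reveal suppression after formation.

Accept an assignment when the tests converge, allowing for minor contributions from other routes. Experience with this procedure rests on recombinant Aβ42 and synthetic vesicles, so repeat every test for a new protein or inhibitor.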